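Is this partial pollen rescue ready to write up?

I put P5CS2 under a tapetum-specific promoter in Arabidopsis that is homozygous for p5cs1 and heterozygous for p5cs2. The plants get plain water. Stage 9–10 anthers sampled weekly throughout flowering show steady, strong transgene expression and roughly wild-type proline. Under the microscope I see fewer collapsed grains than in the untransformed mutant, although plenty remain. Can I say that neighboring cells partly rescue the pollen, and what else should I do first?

Best answer: A quick write-up would mistake better-looking pollen for fertile pollen. Proline supplied by the tapetum can improve grain shape while leaving transmission well short of normal, so you need crosses.

Incomplete rescue also raises the question of whether the supply lasted. With 35S-driven P5CS, expression and proline can collapse around flowering, and twice-weekly watering with 100 mM NaCl from that point can bring floral proline back. Your weekly anther samples show that your construct keeps working. You have no reason to add salt, and you can finish the experiment under your present conditions.

First, grow several independent lines alongside wild type and the untransformed mutant, confirming the genotypes. Add a line homozygous for a pollen-specific P5CS construct to show what nearly complete rescue looks like in your hands.

Second, keep measuring free proline in at least three floral samples per group. Try to assay pollen separately, because normal proline in whole anthers does not tell you how much entered the grains.

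Third, score coded slides and calculate the aberrant fraction for each plant. The untransformed mutant should be a little under one half, and full rescue should leave hardly any.

Fourth, use those same plants to pollinate emasculated wild-type flowers. Genotype the seedlings and calculate percent transmission as 100 times the number of p5cs2 carriers divided by the number tested. The unrescued baseline is close to zero, and complete rescue gives 50%.

Finally, report shape and transmission side by side. If transmission is clearly above the mutant baseline but below one half, your reading is right, and tapetal expression partly restores pollen function. If only shape improves, restrict your claim to morphology.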